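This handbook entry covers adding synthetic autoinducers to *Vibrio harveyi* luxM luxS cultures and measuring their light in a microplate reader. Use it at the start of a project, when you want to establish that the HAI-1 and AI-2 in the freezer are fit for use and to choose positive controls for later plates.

Active HAI-1 can leave a culture nearly dark. In one strain, and possibly others, its mid-exponential light yield is around 0.1% of AI-2's, although it raises the response to low AI-2 about twofold. Experience varies from lab to lab, so establish the pattern here.

1. Dilute three independent overnight cultures 1:100 in AB. Replication helps distinguish a twofold effect from scatter.
2. Prepare vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 and two-signal wells from each. The last matter most, since they expose activity that HAI-1 alone can hide.
3. Confirm the isomer on the vial, because the L form is reported not to induce light.
4. Record light per OD600 at a set mid-exponential time, and at your project's time if different. The ratio may not carry over between them.
5. Divide the two-signal value by the AI-2 value. A result reliably above one shows HAI-1 activity.
6. Take any HAI-1 with no effect in either well to an HAI-1 reporter. Keep stock that boosts, and use AI-2 with and without it as your control pair.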